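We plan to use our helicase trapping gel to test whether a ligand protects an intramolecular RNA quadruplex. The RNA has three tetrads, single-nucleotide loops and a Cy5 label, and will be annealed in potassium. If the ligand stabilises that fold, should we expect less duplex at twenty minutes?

You would be reading a pooled total as one of its parts, and such totals can mostly reflect something else. In gland sequencing, reads sometimes pile up, for unknown reasons, in a transcript's untranslated tail, making a scarce peptide look abundant.

Your surplus would come from intermolecular quadruplexes, which give identical duplex. Product might drop because the ligand protects those, or hold steady although it binds your fold well. Neither outcome answers your question.

A fold this stable may stay shut while the intermolecular form provides all the product, so start without ligand. Quantify intramolecular, duplex and intermolecular bands as fractions of each whole lane. Check across replicates that the intramolecular fraction declines more with helicase than with trap alone. Only then test protection, scoring it as a smaller loss from that band.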